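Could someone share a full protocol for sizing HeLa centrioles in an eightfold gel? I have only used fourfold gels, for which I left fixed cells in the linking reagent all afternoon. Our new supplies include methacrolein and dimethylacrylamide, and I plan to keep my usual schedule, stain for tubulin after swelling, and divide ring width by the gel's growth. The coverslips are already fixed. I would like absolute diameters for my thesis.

Best answer: Your afternoon incubation has to become 7–10 minutes. Methacrolein has a narrow optimum, beyond which centrioles stop expanding as much as the surrounding gel, probably because they are overfixed. You can expect to lose about a seventh of the diameter by 20 minutes and about a third by 3 hours. The gel itself will look fine, so your division would give a believable but badly low answer.

First, put the coverslips in 0.1% (v/v) methacrolein at 37 °C and time 7–10 minutes. Do this as its own step, since adding the anchor to the gel mix can leave gaps in tubulin labelling. Take the liquid off promptly and rinse in PBS two or three times, for 5 minutes each.

Next, embed in PBS containing 34% sodium acrylate, 12% dimethylacrylamide, 10% acrylamide, 1% NaCl, 0.0001% bisacrylamide, and 0.15% each of TEMED and APS. Allow an hour at 37 °C. Don't lower the dimethylacrylamide to get a bigger gel, because the centrioles can lag behind it.

Heat the gel for 90 minutes at 85 °C in 50 mM Tris (pH 6.8), 200 mM SDS, and 200 mM NaCl. Wash it, swell it, apply your antibodies, and swell it once more. Tubulin rings should be around 1.6 µm across.

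Finally, verify the scale on roughly 20 end-on centrioles, always at the same place along their length:

Local expansion = mean expanded diameter ÷ independently known native diameter for the same marker.

This should agree with your measured gel factor. The staining should also be continuous, and two concentric structures should keep their diameter ratio. If the factors disagree, try anchoring for 3, 7, 10, and 20 minutes, as too little also gives undersized rings. Tune denaturation afterwards, and keep whichever condition matches the gel.

Support for this window is limited to cultured-cell centrioles, so don't assume it applies to tissue or other anchors.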